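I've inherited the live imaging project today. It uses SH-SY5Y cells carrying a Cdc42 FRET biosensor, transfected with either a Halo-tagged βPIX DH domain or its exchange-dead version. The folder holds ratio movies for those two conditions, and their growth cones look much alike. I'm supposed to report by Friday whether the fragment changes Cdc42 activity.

I can't call this no effect, because both groups might be elevated. Myosin II restrains Dbl-family exchange factors by binding their DH domains, so even the dead fragment could compete for it and release endogenous factors. A biosensor would register that just as a pull-down would.

I need Halo-only cells, imaged identically at matched expression. I'll divide each group's mean FRET ratio by theirs. Similar increases would suggest a noncatalytic route. Published findings are inconsistent, so I'll also check whether less myosin IIB coprecipitates with endogenous βPIX in our line.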